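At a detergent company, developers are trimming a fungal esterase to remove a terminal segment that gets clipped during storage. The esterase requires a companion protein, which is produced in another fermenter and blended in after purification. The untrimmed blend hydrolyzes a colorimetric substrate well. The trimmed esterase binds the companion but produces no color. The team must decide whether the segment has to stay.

1. Does the colorless assay settle the matter?

No. The companion may protect newly made esterase from clumping, and trimmed enzyme produced without it could retain binding yet never work.

2. Why doesn't the successful untrimmed blend validate the process?

The segment itself may enable recovery by recruiting the companion.

3. What should the team do?

They should express each esterase, especially the trimmed one, together with the companion in one host, isolate unaggregated complexes and compare rates at equal esterase with saturating companion. If the trimmed complex works, hydrolysis does not need the segment.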